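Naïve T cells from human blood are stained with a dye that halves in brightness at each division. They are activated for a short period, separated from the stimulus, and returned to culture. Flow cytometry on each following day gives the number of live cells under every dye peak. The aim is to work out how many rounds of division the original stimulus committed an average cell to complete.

Start with how the counts arise. One founder that divides i times leaves 2^i descendants, so N_i live cells in generation i represent C_i = N_i/2^i founders. The sum ΣC_i tracks survival, and the mean division number is Σ(i × C_i)/ΣC_i. This mean rises until division stops, so its maximum depends on late samples.

Activated cells also secrete IL-2, in amounts that vary with donor and density. Isolating the original stimulus requires blocking that signal. Yet deprived cells die, and as ΣC_i shrinks, the mean comes to rest on a few survivors just when it should plateau.

The medium must therefore support survival without prolonging division. Adding IL-2 together with anti-IL-2 and CD25 blockade achieves this. Although about 30 U/mL is roughly triple what the antibodies can neutralize, it leaves division essentially unchanged, along with the decline of Myc, which regulates how long cells divide. Residual signaling through the receptor's beta and gamma chains is a possible but unproven explanation.

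The procedure follows from these requirements.

1. Stimulate labeled cells for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2.
2. Remove the beads, wash twice, and take a baseline count.
3. Reseed in complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2.
4. Prepare parallel wells with antibodies alone and medium alone.
5. Collect absolute live counts by generation daily for four days, and report the maximum mean from the supplemented wells.

These doses come from one laboratory, so confirm that supplementation raises late ΣC_i while the mean and Myc track the antibodies-only wells wherever enough cells remain. Reduce IL-2 if division rises, and revalidate for other antibodies, memory cells, or weaker stimuli. When comparing donors' survival, also consult plain medium, since both blocking and supplementing can conceal differences in IL-2 production.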